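A few misaligned bases in a reference collection can put a freshwater bacterium in the wrong genus. Resampling the data a thousand times will not reveal the mistake, nor will changing the tree-building program, because every run starts from that alignment. Repetition tests only those steps that differ between the repeats.

**Worked case**

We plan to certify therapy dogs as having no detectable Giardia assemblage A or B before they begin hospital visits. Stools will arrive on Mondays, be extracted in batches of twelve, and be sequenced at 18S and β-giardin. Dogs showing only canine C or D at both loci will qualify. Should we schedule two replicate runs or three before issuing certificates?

Every proposed replicate reuses the same means of detection, so any systematic omission will recur. The primer sets are the fixed alignment, and the extra runs are the resampled trees. Replication may rescue a chance dropout, but a consistently disfavoured assemblage could stay hidden three times over, and its carrier would be certified. An alignment can be repaired at a desk, whereas an unamplified sequence calls for new bench work.

Neither number is enough. Both 18S and β-giardin frequently overlook B, probably because other assemblages outcompete it, so their agreement cannot exclude a zoonotic co-infection. Spend the replicate budget on glutamate dehydrogenase, and allow time for repeats or assemblage-specific PCR, since it often gives no product. Verify the panel with known mixtures. Withhold the certificate for any reliable A or B, and hold other infected dogs as "undetermined" until assays able to find both have succeeded.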